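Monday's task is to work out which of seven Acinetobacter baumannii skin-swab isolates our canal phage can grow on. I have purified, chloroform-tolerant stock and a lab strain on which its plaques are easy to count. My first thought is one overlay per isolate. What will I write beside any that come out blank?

I can't write "resistant", because lawns miss some A. baumannii hosts that support replication in broth. Each blank gets triplicate cultures: 6 ml LB, 60 µl overnight cells and 10^4 plaque-forming units/ml. My controls will be phage only, cells only, and phage plus lab strain. I'll shake them for three days at 37°C, transfer 1:100 daily, then add chloroform and count on the lab strain. Carryover explains about one unit/ml at most. Where counts far exceed that and the phage-only tube, and cells alone give none, I'll write "replicates in liquid".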